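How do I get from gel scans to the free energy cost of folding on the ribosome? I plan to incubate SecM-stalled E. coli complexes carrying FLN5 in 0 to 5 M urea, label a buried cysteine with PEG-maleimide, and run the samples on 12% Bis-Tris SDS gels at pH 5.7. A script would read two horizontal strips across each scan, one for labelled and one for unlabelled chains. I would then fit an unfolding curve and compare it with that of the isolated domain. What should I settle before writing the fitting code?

Replace the strips first, because your free energy depends on the intensities they collect. In this system, peptidyl-tRNA runs lower after incubation at intermediate urea concentrations, even though the gel contains SDS. A strip aligned with the zero-urea lane can miss signal in the middle of the series. If it loses unequal shares of the labelled and unlabelled bands, the error passes straight into your curve.

The dip depends on the attached tRNA and disappears when RNase A digests it. Nobody yet knows what happens to that tRNA, but you can get your numbers without knowing.

1. Incubate, label and quench every sample. Digestion must wait until after this, since a freed chain may fold differently.
2. Split each sample and digest one portion with RNase A. Keep the other undigested, because only that portion distinguishes tRNA-bound from released chains.
3. Run the pairs side by side. Each undigested species should sit above its digested counterpart. If it does not, the digestion failed or the tRNA was already gone.
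4. Look across the digested lanes. If they are level, assign the dip to the tRNA and do not score it as unfolding or protein cleavage. If they are uneven, check for incomplete digestion, proteolysis or a distorted gel.
5. Have the script locate the labelled and unlabelled peptidyl-tRNA bands separately in every undigested lane, and inspect its boxes.
6. Subtract background and calculate labelled / (labelled + unlabelled). In practice, the shift does not interfere with this measurement.
7. Fit only points below about 3 M unless you have separately verified ribosome integrity higher up. Ribosomes dissociate at high urea, and the paired lanes cannot show that they are intact.

The isolated domain has no tRNA, so expect level bands there. Fit both sets of labelled fractions with your folding model, and subtract the isolated domain's folding free energy from the nascent chain's.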